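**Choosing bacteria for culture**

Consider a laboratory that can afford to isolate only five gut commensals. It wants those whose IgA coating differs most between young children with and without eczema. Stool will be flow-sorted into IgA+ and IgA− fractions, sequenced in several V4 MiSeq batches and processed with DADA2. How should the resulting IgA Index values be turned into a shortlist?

In data of this kind, the overall index profile varies with the ratio of raw reads in a sample's two fractions, even once both have been rarefied to one depth. The reason is unknown. A simple ranking of group differences may therefore send the laboratory after taxa whose position reflects that ratio.

Calculate log2(IgA+ reads / IgA− reads) for every child before rarefaction, and plot it by eczema status and batch. Groups that scarcely overlap give a confounded comparison. Test the log ratio and batch by PERMANOVA, using Euclidean distances between profiles. Next, regress each taxon's index on eczema status, the log ratio, batch, site, age and sex, controlling the false discovery rate.

Repeat the regression without the ratio and publish both rankings. The adjusted one is not known to be more accurate, since it may also lose real differences in coating. Candidates that appear in only one ranking need further investigation. Give the culture slots first to taxa that are supported by both models, survive bootstrapping and keep their direction across batches.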